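Replica-exchange simulation is supposed to find a molecule's preferred shapes by heating copies of it over energy barriers. For a ring-shaped peptide, though, even the hottest copy may not escape. Run after run then agrees on the wrong shape, because each faces the same barrier.

Or take dating a plant lineage from DNA and one distant fossil. Resample your alignment and the age barely moves. Process the sequences differently and it can shift by millions of years. Both kinds of repetition leave a decisive condition untouched.

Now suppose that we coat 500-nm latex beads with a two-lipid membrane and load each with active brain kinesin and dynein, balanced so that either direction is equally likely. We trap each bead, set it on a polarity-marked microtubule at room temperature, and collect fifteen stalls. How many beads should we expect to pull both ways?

Again our repeats have a common start, so they will agree more than independent trials would. Orientation is our alignment, and our barrier is probably the restraint on rotation from engaged motors and the coverslip. The size of the effect has to be measured: expect only around one bead in twenty to show both directions, despite the fluid coat.

Those stalls tell you which motors are engaged. To learn which are aboard, lift the bead, switch off the trap so it tumbles, and set it down again. About half should reverse. Count each placement as one trial, and allow six active ones to keep misses under 5%.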